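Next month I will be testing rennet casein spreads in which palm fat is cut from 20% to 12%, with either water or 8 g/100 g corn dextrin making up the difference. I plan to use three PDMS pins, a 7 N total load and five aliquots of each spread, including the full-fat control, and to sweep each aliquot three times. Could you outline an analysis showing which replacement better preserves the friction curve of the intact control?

Your most important choice is to keep sweep numbers apart. Expect the control and the water-replaced spread to show a lower, narrower boundary peak after their first sweep. The dextrin spread will change less, with hardly any narrowing. Averaging all three sweeps, or discarding the first, would shift your recipes by unequal amounts and distort their resemblance to the intact control.

Use a fresh 1 g aliquot on clean surfaces for each run. Begin with the control, and after its three sweeps, clean up and load more control on the same pins. A high first peak that returns shows that the drift is more than the pins running in. If it fails to return, condition the pins and retest before going on.

For each spread, calculate three mean curves, one per sweep number, with standard deviations across the five aliquots. Show the second and third as results for sheared spread. Then choose between water and dextrin by comparing the height and width of their mean first-sweep peaks with those of the control.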